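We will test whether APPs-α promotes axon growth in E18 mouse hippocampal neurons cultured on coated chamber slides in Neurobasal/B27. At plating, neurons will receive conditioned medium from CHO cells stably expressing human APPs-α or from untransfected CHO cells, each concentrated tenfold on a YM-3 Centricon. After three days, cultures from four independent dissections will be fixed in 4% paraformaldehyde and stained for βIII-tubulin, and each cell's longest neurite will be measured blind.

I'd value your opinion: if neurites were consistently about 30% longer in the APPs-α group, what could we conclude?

Measuring the longest neurite as the axon relies on neurons polarising early, with one process clearly outgrowing the rest. Embryonic hippocampal cultures are the classic material for this method, and most cells have polarised by three days. Although βIII-tubulin also labels dendrites, misidentification would have to be widespread to explain a 30% difference, which is unlikely at this stage.

The concentration step relies on the protein being soluble and much larger than the membrane cutoff. APPs-α, at roughly 100 kDa, is readily retained by a 3 kDa membrane, while salts and small metabolites are not enriched. Other CHO proteins are concentrated too, and some could help or hinder growth. However, the control receives essentially the same background, processed identically. To account for the result, the stable line would have to differ in another active secretion enough to produce the whole increase. Clonal variation makes that possible, but the deliberately overexpressed protein is the most obvious difference and the likelier cause. Shared factors could still influence the size of the response.

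The result would therefore show that APPs-α-containing conditioned medium increases the length of the longest neurite, the presumptive axon, by about 30% over control medium at three days. It would reasonably support the conclusion that APPs-α promotes axon outgrowth in these cultures. It would not establish that APPs-α acts alone or selectively on axons. Immunodepletion or purified protein would strengthen the attribution, but the planned comparison is sound.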